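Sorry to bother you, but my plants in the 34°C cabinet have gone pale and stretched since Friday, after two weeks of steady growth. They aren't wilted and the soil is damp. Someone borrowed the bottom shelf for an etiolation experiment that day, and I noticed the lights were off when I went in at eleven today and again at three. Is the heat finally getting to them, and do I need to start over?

It's much more likely to be lack of light, and you probably don't need to start over. Pale, stretched growth is what plants do in the dark, and yours changed just when the etiolation experiment arrived. My bet is that the lights were switched off or reprogrammed for the whole cabinet on Friday. Heat can cause stretching too, but it fits poorly with two steady weeks followed by a sudden change.

Check the light programme and any log today, and ask the person who borrowed the shelf what they changed. Do that before switching anything on, as even brief light could spoil their experiment. Their plates or pots can usually go in a double layer of foil or a lightproof box, or move to another cabinet. If the lights have merely been shifted to run overnight, restore your schedule and check the intensity and day length. If the programme looks right but the lamps stay off, suspect the timer or an overheating cutout, and move your plants to a lit cabinet at the same temperature.

Once they have their normal light cycle back, use about half the usual intensity for a day or two if you can, because pale leaves bleach easily. Hold off watering until the compost starts to dry, and don't feed them. You should see greener new growth within three to five days, although the stretched parts will stay long. If they keep fading under proper light, check the temperature at plant height with a separate thermometer.

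Whether you can use this batch depends on the experiment. For seed or a rough pilot, carry on. For physiology, lipids or gene expression, several dark days at 34°C are a real extra stress, particularly if your controls stayed lit, so I'd sow a replacement batch now and keep these for practice. Either way, record the dates and tape a note over the controls saying that the lights must stay on schedule.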